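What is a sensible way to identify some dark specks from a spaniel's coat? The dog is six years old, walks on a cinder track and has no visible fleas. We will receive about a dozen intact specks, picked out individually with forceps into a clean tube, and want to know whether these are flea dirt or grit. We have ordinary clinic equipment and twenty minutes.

Best answer. A small amount of material from an apparently flea-free dog does sound like a trace search. In such searches, microscopy of brushings misses dirt that wet paper reveals, probably because the odd fragment goes unnoticed in a mass of scale and dust.

That explanation needs surrounding debris and an observer who doesn't know where to look. Your specks will arrive already separated, so you can count them onto the slide and inspect every one. Nothing remains to be found, only identified.

Ordinary microscopy will do. Mount them in a drop of liquid paraffin, add a coverslip, and view at ×40 with moderate light and the condenser lowered. Report dark red, comma-shaped or round particles as flea dirt.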